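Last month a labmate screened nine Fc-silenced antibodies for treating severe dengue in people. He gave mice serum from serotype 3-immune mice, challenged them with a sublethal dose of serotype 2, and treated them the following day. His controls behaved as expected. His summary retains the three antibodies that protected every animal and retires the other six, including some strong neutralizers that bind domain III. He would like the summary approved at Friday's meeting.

The enhancing serum came from mice, whereas the intended patients carry human antibodies. Because protection probably depends partly on outcompeting whichever antibodies are present, the six failures may be specific to that serum. I would not approve their retirement yet.

He needs at least two human convalescent sera from primary infections other than serotype 2. For each, he should find peak enhancement on K562 cells, preincubate virus with that dilution, add candidate and then cells, and read infection after 48 hours. Halving the serum-only infection at 1,000 ng/mL tentatively signals protection. That is more informative across epitopes than neutralization or avidity, although too weakly established to disqualify anything.

The deciding experiment repeats his mouse schedule with all nine antibodies and those same sera, each at a piloted dose. Nonimmune-serum and positive-control animals should survive, while nonbinding controls should reach humane endpoints. He can then retire candidates that fail across donors and use his existing data to rank the remainder. Human serum may merely be more forgiving, so passing does not establish benefit in patients.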